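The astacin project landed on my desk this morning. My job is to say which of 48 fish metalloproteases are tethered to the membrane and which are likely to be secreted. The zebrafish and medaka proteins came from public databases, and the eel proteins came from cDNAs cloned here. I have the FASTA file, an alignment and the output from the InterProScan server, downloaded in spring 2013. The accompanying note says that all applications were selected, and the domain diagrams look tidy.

It is tempting to filter on the transmembrane column, but the date and the public sequences worry me. Back then, a query identical to a UniProt entry could come back with its domains intact and every helix missing. This was blamed on licensing, and probably arose because the server fetched stored matches. Selecting all applications would not have protected us. I could end up making eel proteases look unusually well anchored just because they were new.

First, I will set every negative to "undetermined" if its sequence could have been in UniProt. That includes our own clones, since identity matters regardless of source. Absent signal peptides get the same treatment.

Second, and most important, I will put the untouched FASTA file through TMHMM and SignalP themselves and save the output. The old domain calls can stay.

Third, if I can only get at these tools through InterProScan, I must force it to calculate. I will verify that it has the predictors and turn off precalculated lookup. My fallback is one conservative replacement per sequence, clear of the termini, hydrophobic runs and zinc-binding motif. Changing names would not work. The edits go in a log, and the edited copies stay out of the alignment.

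Fourth, I need a control, since this behavior is known only from practical experience and may not apply to my version. I will submit human BACE1 from UniProt alongside a copy differing by one residue. A helix in the copy alone would confirm the fault.

Fifth, I will inspect the ends against related proteins and transcripts, because a missing final exon could also remove a tether.

Last, I will read the helices by position. An N-terminal hit may just be the secretion signal, while a C-terminal one past the protease domain supports tethering. Only complete, freshly tested proteins without anchors will be called "predicted soluble".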